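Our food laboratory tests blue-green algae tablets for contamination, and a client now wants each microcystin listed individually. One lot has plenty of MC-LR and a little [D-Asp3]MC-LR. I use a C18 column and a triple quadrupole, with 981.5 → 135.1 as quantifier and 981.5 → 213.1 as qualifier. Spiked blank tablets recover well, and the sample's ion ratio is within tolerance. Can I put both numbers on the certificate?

**Accepted answer:** For now, label the smaller number "summed demethylated MC-LR isomers." Material rich in MC-LR may contain forms missing a methyl from the Adda backbone. These dmAdda isomers can sit beneath the [D-Asp3]MC-LR peak and yield both of your fragments, adding area without upsetting the ratio. Your spiked blanks contain none, so good recovery cannot exclude them.

To name the congener, reinject the tablet extract as follows.

1. Calibrate and quantify on 981.5 → 539.3, with 375.2 as qualifier. Among the known isomers, only [D-Asp3]MC-LR gives both.
2. Record 553.3, 361.2 and 585.3. If they peak together beneath your analyte, dmAdda forms are indicated.
3. Check separation from [Dha7]MC-LR, another source of 539.3. MC-LR marks its approximate position.
4. Work out concentrations from 539.3, 375.2 and 135.1 individually. Expect the first two to match, and treat a surplus on 135.1 as probable interference.

The new ions are less intense, so validate them and their quantitation limits. How often supplements are affected is not established, but step 4 checks this lot.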